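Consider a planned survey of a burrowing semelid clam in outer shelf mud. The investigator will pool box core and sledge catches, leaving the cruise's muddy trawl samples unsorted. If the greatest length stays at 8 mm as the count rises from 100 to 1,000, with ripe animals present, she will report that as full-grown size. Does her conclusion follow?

Let p be the chance that a collected clam is large. Among n independent specimens, the chance of seeing none is (1 − p)^n. If the gear misses large clams, p is effectively zero, so the maximum levels off just as if none existed. Ripeness cannot distinguish these cases, since growth can continue.

Such misses occur in trench thyasirids and are only a risk here. Checking requires samples that might change p. She should examine any deep-digging, sediment-rich trawls, whose advantage is weakly documented, and compare maxima by gear. Without suitable hauls, she should report size and form for the examined material only.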